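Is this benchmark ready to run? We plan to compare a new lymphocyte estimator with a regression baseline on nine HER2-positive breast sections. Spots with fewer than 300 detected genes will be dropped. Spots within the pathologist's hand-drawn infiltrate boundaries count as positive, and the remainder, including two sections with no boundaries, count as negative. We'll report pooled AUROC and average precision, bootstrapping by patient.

Best answer: One of your classes is defined as the leftovers from the other. A leftover class holds both true absences and everything that escaped notice, so the more of those hidden cases a method recovers, the less accurate it appears.

In your design, any undrawn infiltrate goes straight into the negatives. If the new estimator detects it and the baseline doesn't, you could conclude that an improvement is a step backwards. Bootstrapping won't help, because it resamples the same labels.

Hand annotation can miss a dense infiltrate completely, even on a section where nothing at all was drawn. Your plan therefore needs a blinded label audit covering all nine sections.

For each method and slide, flag unmarked spots above the upper quartile plus 1.5 interquartile ranges, and merge the two methods' lists so that neither is favoured. Add the same number of random other spots, plus some annotated positives. Cut a spot-sized image of each, shuffle them, and ask another pathologist to score infiltration as 1, 2 or 3 with no other information. Around 100 crops can expose a large omission, though that figure rests on little evidence. Test whether flagged spots outscore random ones by a one-sided rank-sum test. If they do, and look like the annotated positives, your negatives contain infiltrates. Name a winner only if it stays ahead with the original labels, with reviewed spots corrected, and with disputed spots left out.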